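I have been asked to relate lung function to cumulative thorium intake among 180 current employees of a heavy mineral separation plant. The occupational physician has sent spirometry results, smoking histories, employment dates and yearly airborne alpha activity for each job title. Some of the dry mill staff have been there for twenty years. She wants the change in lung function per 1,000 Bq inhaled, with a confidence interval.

My slope will only be as good as the intakes. Job averages can understate them severalfold and hide large individual differences. If every intake is really three times higher, my slope is three times too steep, and the confidence interval will not reveal it.

Before fitting anything, I need to verify sampler efficiency for coarse dust, alpha self-absorption corrections, uniformity within jobs and breathing rates.

Then I need independent measurements on the dry mill veterans, provided their predicted signals are detectable. I will request repeated 24-hour urine collections for ICP-MS, unexposed controls and, if feasible, lung counts. For each person, I will run the current ICRP model at 1 Bq/day over their exposure duration, assuming slow (Type S) absorption, nose breathing and the measured particle size. Intake in Bq/day is the background-corrected measurement divided by that prediction.

I will compare this with air estimates for the same years, vary the model assumptions and reassess anyone with a persistent gap. I cannot borrow a multiplier from another workforce, so any unresolved disagreement goes into a range of reported slopes.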